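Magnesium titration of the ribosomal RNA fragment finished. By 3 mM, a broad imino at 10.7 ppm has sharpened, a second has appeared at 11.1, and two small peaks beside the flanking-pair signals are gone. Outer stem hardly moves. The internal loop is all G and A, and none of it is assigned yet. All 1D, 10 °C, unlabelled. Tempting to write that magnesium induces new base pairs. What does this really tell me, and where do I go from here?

Magnesium probably stabilises one loop conformation, but you haven't shown new pairs. The vanishing small peaks suggest that the flanking pairs previously sampled a second state. Iminos at 10.7 and 11.1 ppm fit sheared G–A pairs, whose iminos aren't base-paired, but also protected unpaired guanines or phosphate contacts. I'd write that the changes are "consistent with magnesium-dependent ordering of the internal loop".

Next, record water NOESYs at 0 and 3 mM magnesium, using 0.5 to 1 mM RNA, 10 °C and 100 to 150 ms mixing. Walk inward from the stem, looking for cross-strand contacts. Match the pH carefully, since a drop alone sharpens iminos.

If assignments stall, try single inosine substitutions. With 15N labelling, HNN-COSY can demonstrate imino G–A pairing, though the standard experiment misses sheared pairs.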